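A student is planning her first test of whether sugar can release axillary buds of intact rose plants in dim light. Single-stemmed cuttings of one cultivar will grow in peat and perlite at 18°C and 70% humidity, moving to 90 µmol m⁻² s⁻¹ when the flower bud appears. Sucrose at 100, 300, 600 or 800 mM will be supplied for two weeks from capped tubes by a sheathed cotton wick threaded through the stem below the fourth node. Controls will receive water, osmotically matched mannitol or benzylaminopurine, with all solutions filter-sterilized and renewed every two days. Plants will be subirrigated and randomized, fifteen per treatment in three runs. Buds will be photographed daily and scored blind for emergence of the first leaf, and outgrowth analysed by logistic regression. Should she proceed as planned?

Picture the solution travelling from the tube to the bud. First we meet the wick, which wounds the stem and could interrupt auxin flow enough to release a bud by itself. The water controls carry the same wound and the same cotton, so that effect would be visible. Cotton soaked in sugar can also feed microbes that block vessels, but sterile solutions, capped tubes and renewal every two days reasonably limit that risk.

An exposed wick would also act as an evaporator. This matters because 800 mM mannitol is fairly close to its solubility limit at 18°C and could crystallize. Is a sheath enough to prevent that, and is the much more soluble sucrose safe? We might expect so, and the answer cannot be worked out from principles. Limited experimental evidence in roses indicates that sugar at 300 mM or more can crystallize along the cotton despite protection from drying. The observation is qualitative, but it puts three of her four doses in doubt and could make sugar look ineffective.

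She should feed those doses without a wick, through the central stalk, or rachis, of the leaf at the fourth node. First she prepares 300, 600 and 800 mM sucrose, about 103, 205 and 274 g/L, and supports a filled 1.5 mL tube beside the leaf. Next she removes all but the two leaflets nearest the stem and immerses the freshly cut tip at once. She keeps it submerged, renews the solution as planned and recuts 0.5 cm after a week. Water and matched mannitol controls go through each route, and the routes are analysed separately because their wounds differ. Benzylaminopurine and 100 mM sucrose stay on wicks, which she should inspect for crystals at each renewal.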